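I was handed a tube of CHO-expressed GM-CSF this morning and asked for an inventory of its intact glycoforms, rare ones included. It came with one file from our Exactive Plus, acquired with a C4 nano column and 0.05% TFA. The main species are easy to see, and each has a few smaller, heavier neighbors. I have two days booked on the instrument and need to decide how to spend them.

My usual move would be to turn up in-source CID and trust whatever survives. The flaw is that those neighbors may be TFA adducts, and on this type of instrument they can survive the full 100 V essentially untouched. I would end up cataloguing them as glycoforms.

The collision cell is the better bet. All Ion Fragmentation (AIF) at its 10 eV minimum can strip around nine tenths of the adducts. Ten sounds gentler than a hundred, but the numbers aren't comparable, and collisions in the cell's nitrogen may deliver energy more effectively.

First I need a yardstick. I'll take an abundant, a middling and a faint glycoform and add up the top three isotopes in each one's top three charge states. I'll do the same at offsets of n × 113.993/z, for one to three adducts at charge z. Every condition gets three injections, with unadducted intensity and the adducted-to-unadducted ratio logged.

Next I'll switch on AIF at 10 eV. If I can't separate without TFA, that may be enough. Otherwise I'll keep AIF and make fresh solvents with only 0.05% difluoroacetic acid (DFA), which should clear nearly everything left. Half-strength TFA might boost signal, but it would leave adducts, as would a mixture. With DFA I must look at n × 96.002/z and pick charge states again, about one higher. Peaks will probably elute earlier and may overlap. Using 0.1% could fix that at the expense of my rare forms.

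The winning condition will have the most clean, non-overlapping glycoform isotope patterns above 10,000 in every replicate. Then I'll check whether AIF increases sialic acid loss at 291.095 Da, since a steady charge envelope doesn't prove the glycans survived.

This rests on little evidence, and in-source CID does work on some setups, so it gets one on/off pair. My compositions will be labeled tentative.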